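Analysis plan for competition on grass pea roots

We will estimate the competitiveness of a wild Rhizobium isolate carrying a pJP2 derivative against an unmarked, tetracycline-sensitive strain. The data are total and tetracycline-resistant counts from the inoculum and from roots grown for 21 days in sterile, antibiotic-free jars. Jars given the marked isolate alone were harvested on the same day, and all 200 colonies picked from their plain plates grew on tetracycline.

The single-strain jars show that this isolate keeps its plasmid on roots through harvest. Selective plating misleads when a wild isolate sheds its marker, as some do even with pJP2, but retention here is essentially complete. We will therefore use the counts uncorrected.

Resistant counts divided by totals will give the initial share p₀ and each mixed jar's final share p. We will calculate [p/(1−p)]/[p₀/(1−p₀)] and report its geometric mean with a 95% confidence interval. An interval wholly below 1 will be read as a real competitive disadvantage for the marked isolate.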